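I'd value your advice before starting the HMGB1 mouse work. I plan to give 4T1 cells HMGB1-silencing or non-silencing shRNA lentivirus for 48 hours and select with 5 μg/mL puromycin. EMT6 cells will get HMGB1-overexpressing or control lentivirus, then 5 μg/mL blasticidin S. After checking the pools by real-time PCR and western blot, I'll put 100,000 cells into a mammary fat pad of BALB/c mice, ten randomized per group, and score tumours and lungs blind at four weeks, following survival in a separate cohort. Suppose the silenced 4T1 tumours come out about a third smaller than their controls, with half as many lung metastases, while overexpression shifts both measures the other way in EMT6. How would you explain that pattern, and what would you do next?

Your lines could differ in growth because of how they were made, and it would not take much. Going from 100,000 cells to roughly a few hundred million takes about 11–12 net doublings, and a tumour one-third smaller is only 0.6 doublings behind, a rate difference of about 5%. However, each control also receives lentivirus and the same selection, and pools average out insertion sites. A general transduction effect should therefore cancel. An shRNA off-target effect remains possible, but you would need a second, opposite artefact to explain EMT6, which is much less likely than one HMGB1 effect.

The lung difference could partly follow from primary size. If seeding scales with tumour burden, a one-third smaller tumour predicts roughly two-thirds as many metastases, against your observed half. The remaining reduction is only about 25%, which could be lost in the variation among ten mice or explained by slower growth to countable size. This leaves the lower metastatic burden intact but limits any claim of a separate effect on dissemination.

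Your constructs also change nuclear and cytoplasmic HMGB1 along with the released protein. A 5% growth difference is within reach of either intracellular effects or extracellular signalling, so this design cannot apportion them.

I would read the pattern as good evidence that tumour-cell HMGB1 promotes growth and increases lung metastatic burden in these models, and I would go ahead. A plausible mechanism is released HMGB1 acting through TLR4 or RAGE on neutrophils and other myeloid cells. Next, add a second hairpin or an shRNA-resistant rescue, compare proliferation in culture, and confirm that expression differences persist in the harvested tumours. Then measure released HMGB1, profile tumour and lung myeloid cells, and test whether a neutralizing antibody reproduces silencing and reverses overexpression. Resecting primaries at matched size and scoring lungs later would test for a separate effect on metastasis.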